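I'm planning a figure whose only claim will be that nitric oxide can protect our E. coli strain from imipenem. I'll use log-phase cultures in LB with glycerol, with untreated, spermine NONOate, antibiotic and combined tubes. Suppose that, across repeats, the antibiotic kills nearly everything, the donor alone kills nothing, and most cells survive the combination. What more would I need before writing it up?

You would need no further experiment for that claim. The choice of medium becomes a concern when NO seems to do little in rich broth, since E. coli can be barely protected there yet largely survive in minimal glucose medium. In your scenario, protection is already plain in LB, so a second medium is unnecessary for showing that it exists.

Divide each tube's final colony count by its starting count, and plot all four arms with their replicates. Put the doses in the legend, and state that NO protects this strain from imipenem in LB with glycerol.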